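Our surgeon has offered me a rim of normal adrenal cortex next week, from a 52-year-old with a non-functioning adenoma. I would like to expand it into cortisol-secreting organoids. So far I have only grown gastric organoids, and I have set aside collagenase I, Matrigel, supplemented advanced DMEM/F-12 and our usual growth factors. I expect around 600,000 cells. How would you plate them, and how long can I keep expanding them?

Seed the cells straight into liquid medium on low-adhesion plates, with no Matrigel. Gastric stem cells can each found an organoid inside a dome, but adult adrenal cells have to cluster, and gel probably gets in their way. Embedded cells tend to grow adherently, and most disappear at passaging.

Beforehand, coat twenty wells of a 24-well plate with 1.6% Pluronic F-127 in PBS for two hours at room temperature, then wash twice. Digest the minced cortex in 1,000 U/mL collagenase I for 30 minutes at 37°C, quench with 10% serum, strain at 70 µm and distribute 30,000 cells per well.

Your growth factors, in ng/mL, should be WNT3A 200, R-spondin1 500, EGF 50, FGF2 50, FGF7 25 and FGF10 100. Refresh every three days, sparing the floating clusters. Spreading on the plastic suggests faulty coating.

Harvest by passage three, when growth slows, and test the cortisol response to ACTH. This advice rests on limited experience, so if you want a matrix, try it on spare cells and compare recovery after passaging.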